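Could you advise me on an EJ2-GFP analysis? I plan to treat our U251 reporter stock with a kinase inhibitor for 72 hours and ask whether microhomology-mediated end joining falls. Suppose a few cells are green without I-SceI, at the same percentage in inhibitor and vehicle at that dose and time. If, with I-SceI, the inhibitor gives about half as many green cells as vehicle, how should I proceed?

Go ahead and compare inhibitor with vehicle in your I-SceI samples. That comparison becomes misleading when a drug itself adds fluorescence, as birabresib does in U251 EJ2-GFP cells, because the addition can mask reduced repair. Your samples without nuclease would already show that this inhibitor adds none at the relevant dose and time. The few green cells are a small baseline shared by both treatments, and that does not cancel a difference between them. Analyze your replicates in the ordinary way and report that the inhibitor lowers the repair signal.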